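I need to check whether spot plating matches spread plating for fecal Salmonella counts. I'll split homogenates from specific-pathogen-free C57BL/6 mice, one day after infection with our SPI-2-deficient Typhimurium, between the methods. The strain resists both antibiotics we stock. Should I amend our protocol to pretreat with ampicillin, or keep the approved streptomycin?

Drug carried over onto the plates might seem a danger, but the strain is resistant either way.

The drugs do spare different residents, which can change a host's response to an equally successful colonizer. With this mutant, streptomycin can leave day-one inflammation minimal, while ampicillin, through some unidentified trigger, gives about 100-fold more lipocalin-2.

For that to mislead me, my answer would have to depend on colitis. I'm comparing two counts of one homogenate, and both drugs give dense colonization. My mice may well be barely inflamed, but both methods will sample the same tube.

I'll keep the 25 mg streptomycin, infect with 5 × 10^7 CFU a day later, and plate the next day's pellets both ways.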